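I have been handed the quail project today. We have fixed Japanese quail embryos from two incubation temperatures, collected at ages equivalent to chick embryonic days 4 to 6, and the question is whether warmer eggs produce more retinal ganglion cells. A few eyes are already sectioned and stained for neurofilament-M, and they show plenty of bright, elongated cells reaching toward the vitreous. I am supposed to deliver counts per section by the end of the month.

My first concern is what those bright cells are. In chick, precursors of every retinal neuron class briefly express neurofilament-M, and the same goes for RA4. Amacrine and horizontal precursors also head toward the vitreous, so shape and location will not sort them. I should assume quail could behave likewise. If warmth simply boosts neurogenesis, these slides would suggest a ganglion cell effect, so I can only report them as mixed precursors and young neurons.

I need a fresh series. I will pair embryos by morphological stage, since temperature changes developmental speed. I will cut 10 µm sections at one fixed distance from the optic nerve head, within the 50–600 µm range used in chick, because the center matures first.

I will stain with mouse anti-Islet1, starting at 1:50, rabbit anti-Prox1 at 1:5,000 and DAPI. In thin confocal planes, I will count Islet1-positive, Prox1-negative nuclei through the whole retinal thickness. Prox1 takes out the horizontal cells. Hu C/D at 1:100 could replace Islet1, provided I use it throughout.

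That still leaves the first cholinergic amacrine cells, which also have Islet1 and lack Prox1. Warmth could bring them forward, so I will exclude cells positive for choline acetyltransferase (ChAT) in both groups, or cross-check with Brn3a.

In each group, I will confirm that Islet1 does not overlap with the amacrine marker AP2α and that it largely matches Hu C/D in the oldest eyes. Neither check replaces ChAT. To pair two mouse antibodies, I will develop Islet1 at about 1:5,000 with tyramide, then stain conventionally for the other, verifying that the ordinary secondary cannot see the dilute Islet1.

I will stop at the equivalent of chick day 6, after which both markers lose specificity. The support is mostly qualitative colocalization in chick, so these co-stains must work in quail before I offer even an estimate.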